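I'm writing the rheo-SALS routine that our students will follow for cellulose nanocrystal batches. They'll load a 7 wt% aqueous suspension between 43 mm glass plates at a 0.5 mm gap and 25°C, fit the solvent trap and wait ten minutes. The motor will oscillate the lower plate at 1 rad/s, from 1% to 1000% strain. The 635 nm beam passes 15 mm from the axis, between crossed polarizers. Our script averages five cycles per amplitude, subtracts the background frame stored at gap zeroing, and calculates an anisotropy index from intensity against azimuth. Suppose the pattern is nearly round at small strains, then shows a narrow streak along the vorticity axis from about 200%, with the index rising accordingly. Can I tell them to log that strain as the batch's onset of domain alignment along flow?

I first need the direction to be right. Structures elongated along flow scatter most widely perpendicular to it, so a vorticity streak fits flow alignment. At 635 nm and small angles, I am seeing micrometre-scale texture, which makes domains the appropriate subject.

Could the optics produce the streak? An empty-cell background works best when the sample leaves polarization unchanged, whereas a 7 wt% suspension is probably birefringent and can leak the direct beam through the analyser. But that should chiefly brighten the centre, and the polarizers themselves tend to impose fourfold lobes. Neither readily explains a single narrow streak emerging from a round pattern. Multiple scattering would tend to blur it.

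That leaves the subtraction, which assumes that the instrument contributes the same pattern at every amplitude. The stored frame records the lower plate in one position, whereas my five-cycle average includes all the glass that passes through the beam. Raising the strain therefore changes both the deformation of the sample and the stretch of plate I illuminate. A scratch or smear just outside the original spot would be missing from the background and contribute only above some amplitude. That would look like an onset, and the index would rise with it because it comes from the same image. Reloading on the same glass could reproduce it.

I cannot tell from these images whether that is happening, but the explanations separate easily, since aligned domains require a sample.

I would not have the students log alignment yet. Have them first run the whole 1% to 1000% sweep without sample, keeping the gap, starting plate angle and optical settings used for the measurement. If a streak appears, they should clean the glass and repeat, masking any persistent artifact before calculating the index and reporting that direction as unresolved. A streak that emerges reproducibly with the suspension, over glass whose moving blank is clear, can be logged as the onset of cycle-averaged domain alignment.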